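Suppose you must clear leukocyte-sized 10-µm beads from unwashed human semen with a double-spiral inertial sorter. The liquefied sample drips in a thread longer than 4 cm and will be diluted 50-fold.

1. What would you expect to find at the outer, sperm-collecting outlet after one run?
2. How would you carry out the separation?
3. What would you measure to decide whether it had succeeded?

1. The long thread marks this semen as highly viscous. Expect the sperm to arrive normally, accompanied by most of the beads, in spite of the dilution.

2. Recirculate the outer fraction for four passes at 2 mL/min per channel, always discarding the inner fraction. Separation picks up after one or two poor passes. Load enough to stay above dead volume as 50 mL falls to around 3 mL.

3. Sperm recovery looks good even when sorting fails, so measure bead carryover too. Look for most sperm retained and nearly all beads removed.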